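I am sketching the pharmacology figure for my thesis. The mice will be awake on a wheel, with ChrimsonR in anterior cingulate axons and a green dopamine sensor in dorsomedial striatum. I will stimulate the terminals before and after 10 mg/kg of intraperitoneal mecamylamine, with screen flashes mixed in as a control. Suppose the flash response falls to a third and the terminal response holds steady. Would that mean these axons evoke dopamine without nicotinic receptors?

I could not conclude that. This is the expected pattern for frontal terminals in this region after injection, yet infusing mecamylamine at the recording site removes about 60% of the same optogenetic response. My injection would probably be missing a nicotinic component.

The flash control is what would tempt me. However, it only shows that the drug acted somewhere on the visual response. It cannot certify a sufficient block under my fiber.

So I need an optofluid cannula, to stimulate, record and infuse at one spot. I will take 7.5 minutes of baseline, stimulating every 30 seconds, then start mecamylamine at 2 µg/µL and 0.06 µL/min and record again after about 10 minutes of flow. The same mice will get matching saline infusions, so that I can separate the drug's effect from fluid delivery and drift.

If the two tests disagree, I won't credit route alone, because dose, delay and handling also differ and the cause is unsettled. The figure gets an infusion panel, and I will write its conclusion after comparing drug with saline.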